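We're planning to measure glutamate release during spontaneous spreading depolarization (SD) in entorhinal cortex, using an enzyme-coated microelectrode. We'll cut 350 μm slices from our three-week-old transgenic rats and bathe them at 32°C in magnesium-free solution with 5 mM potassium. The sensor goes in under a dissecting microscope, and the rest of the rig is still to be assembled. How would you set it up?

Your measurement depends on an event that the tissue has to generate for itself, and so far you're relying on the bath to ensure it. Raising excitability doesn't determine which kind of event follows. The animal and the way the slice is maintained can matter just as much.

With rats, choosing an ordinary submerged chamber could leave you measuring glutamate during seizure-like events. If you took those for SD, you would probably underestimate its release badly.

I'm extrapolating from hippocampus, where species and chamber largely settle the outcome in this solution. Submerged rat slices give seizure-like events about three times in four under two-sided flow, but rarely if ever SD, even at your animals' age. Submerged mouse slices do give SD, in about 80% of cases with two-sided flow and 20% without.

Since your line commits you to rats and you don't need an immersion objective, build around a true interface chamber, with the slice's upper face in warm, humidified carbogen. Put a DC-coupled electrode beside the sensor and add a camera. Both events open with similar bursts, so accept SD only when you see a large negative shift and a slow optical wave. Check the entorhinal yield with hour-long pilot recordings. If it's too low, use focal potassium and report the events as evoked.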